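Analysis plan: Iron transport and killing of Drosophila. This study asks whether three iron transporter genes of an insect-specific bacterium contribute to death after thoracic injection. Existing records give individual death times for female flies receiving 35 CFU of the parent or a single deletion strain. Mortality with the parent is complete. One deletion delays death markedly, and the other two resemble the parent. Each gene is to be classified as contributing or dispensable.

Complete parental mortality means that 35 CFU may mask mild attenuation, and detecting one severe defect does not exclude this. Classification will therefore await threefold titration to 90–95% parental mortality. All strains will be retested at that dose and threefold above, using plate-verified inocula, over 50 flies per group and about four days of follow-up. Dose-specific log-rank tests against the concurrent parent will accompany death times and final survival. Attenuation solely at the lower dose will suggest a smaller contribution. Negative results from fully lethal doses alone will not establish dispensability.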